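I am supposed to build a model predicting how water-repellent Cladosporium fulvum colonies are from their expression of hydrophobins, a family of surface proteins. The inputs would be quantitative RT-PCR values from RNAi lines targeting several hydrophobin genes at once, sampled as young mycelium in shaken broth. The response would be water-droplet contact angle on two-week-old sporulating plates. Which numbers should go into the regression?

My predictors have to come from the sporulating plates. Multi-gene silencing in Cladosporium fulvum varies with growth conditions or life stage, and this plan changes both. A gene entered as nearly off could be active in the colony under the droplet, making its coefficient misleading. I can't tell from broth which genes, if any, will shift in these lines.

I'll first compare two lines with an empty-vector control in broth and on plates, using three biological replicates. Plate samples will be taken at two weeks and once before sporulation. Primers must lie outside the RNAi fragments, and reference genes must be stable.

For every target, I'll subtract the mean reference quantification cycle from its own, then subtract the same difference for the matched control. That is ΔΔCq, and 2^(−ΔΔCq) gives relative expression when efficiency is near 100%. A family average could hide overexpression, so each gene gets its own column.

I'll fit the model with two-week plate values from every final line. Where a target escapes, I won't attribute the contact angle to the silenced genes alone.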